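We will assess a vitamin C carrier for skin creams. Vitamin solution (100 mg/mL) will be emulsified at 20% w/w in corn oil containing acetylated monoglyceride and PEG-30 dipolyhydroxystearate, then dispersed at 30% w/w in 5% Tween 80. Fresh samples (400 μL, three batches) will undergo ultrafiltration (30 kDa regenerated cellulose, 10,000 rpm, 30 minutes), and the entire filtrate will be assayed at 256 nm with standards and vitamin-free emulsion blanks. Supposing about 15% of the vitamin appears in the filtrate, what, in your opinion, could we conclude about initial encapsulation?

I'll start with the amounts. The inner solution is 20% of 30%, or 6% of the final emulsion, so 400 μL holds roughly 2.4 mg of vitamin C and about 280 μL of outer phase. Finding 15% in the filtrate means about 0.36 mg passed through, while the droplets and any vitamin inside them stayed behind.

Could the membrane or tube be holding free vitamin and flattering the result? Ascorbic acid is very hydrophilic and only 176 Da, so a 30 kDa membrane won't sieve it, and regenerated cellulose has little affinity for it. To shift the answer by even five percentage points, the device would have to bind about 120 μg. I would expect a few micrograms at most on so small a surface, so I can dismiss that.

I also wonder about outer liquid left among the droplets and Tween micelles, since I am counting only what is collected. Thirty minutes should pass most of so small a sample. If roughly 80% of the outer phase comes through, the true free fraction is about 19%, which is a modest correction. Only about 30% could come through if half the vitamin were really free, and that would be obvious from the filtrate volume. Any droplet rupture during the spin would push the other way, making encapsulation look worse. The vitamin-free blanks cover ultraviolet absorbance from the surfactants.

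I would conclude that the carrier initially encapsulates most of the vitamin, with an apparent efficiency of about 85% by this method, and a true value perhaps a few points lower. I would report it that way, noting the filtrate volume. It describes the fresh emulsion, so retention during storage or in a finished cream needs its own measurement.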